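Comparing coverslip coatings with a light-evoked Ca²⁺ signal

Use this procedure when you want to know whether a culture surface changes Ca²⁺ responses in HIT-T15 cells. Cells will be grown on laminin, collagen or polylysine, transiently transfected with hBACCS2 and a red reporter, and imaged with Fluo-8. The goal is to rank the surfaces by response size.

1. Use hBACCS2-IRES-ORAI1-IRES-mCherry on every surface. This is the essential step. Without added channel, these cells respond less as expression increases, and usable Orai limits the high expressers. A coating that boosts expression could therefore look harmful. Matching ORAI1 on the same transcript lets many cells respond across expression levels.

2. Load 2.5 μM Fluo-8/AM at 24–36 h after transfection. Work in darkness to avoid triggering the actuator early.

3. Sample faint and bright red cells alike, because brightness does not identify the best responders.

4. Illuminate and image at 488 nm and 0.2 Hz in room-temperature Ringer's solution. Include 2 mM CaCl₂, since the entering Ca²⁺ comes from the bath.

5. Read ΔF/F at 100 s so that all cells have had equal stimulation.

6. Count and reject cells with high resting Ca²⁺ or out-of-range responses, which cannot be quantified fairly. Keep nonresponders to avoid inflating the averages.

7. Choose one expression window from the measured responses, and rank all three coatings within it so that comparable cells are compared.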